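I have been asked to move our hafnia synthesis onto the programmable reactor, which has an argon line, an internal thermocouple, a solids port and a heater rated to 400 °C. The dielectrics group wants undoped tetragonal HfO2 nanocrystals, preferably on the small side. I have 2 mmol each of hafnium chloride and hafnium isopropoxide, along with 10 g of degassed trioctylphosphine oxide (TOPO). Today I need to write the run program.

The usual program would load everything and climb gradually to 340 °C, but that gives monoclinic rods, probably because crystals nucleate on the way up. So I will heat the TOPO alone under argon and premix the two solids in the glovebox. Once the liquid reaches 340–390 °C, I will drop in all the powder at once, stirring hard, shielded and vented to the hood. That should give tetragonal dots. I will choose 390 °C, since it keeps the phase and makes the particles slightly smaller, and confirm by diffraction.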